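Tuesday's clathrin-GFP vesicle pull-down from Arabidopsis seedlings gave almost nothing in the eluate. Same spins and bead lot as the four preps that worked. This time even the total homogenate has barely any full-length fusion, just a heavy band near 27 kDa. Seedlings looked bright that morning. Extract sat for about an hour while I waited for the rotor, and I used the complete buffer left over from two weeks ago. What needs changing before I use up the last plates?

Your best bet is proteolysis in the extract, so make fresh buffer and eliminate the wait. The 27 kDa band is almost certainly free GFP, which resists digestion and competes for the beads. Inhibitors fade in storage, and PMSF lasts only hours in water.

1. Check the plants first. Grind a few frozen seedlings straight into hot SDS sample buffer and blot for GFP beside Tuesday's homogenate and, if available, a good earlier input. Full-length fusion in the new sample puts the blame on the prep.
2. Add plant protease inhibitor cocktail, 1 mM PMSF and your usual DTT to fresh buffer just before grinding. Include 10 µM E-64 if the cocktail lacks it, since Arabidopsis is rich in cysteine proteases.
3. Have the rotor chilled and in hand before harvesting. Keep everything on ice and spin immediately. If there is a delay, leave the seedlings on their plates.
4. Keep the spins and beads unchanged, and heat an aliquot from each step in sample buffer straight away so you can locate any loss.

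If the directly lysed seedlings also contain mostly free GFP, cleavage is happening in the plants, which can still look bright. In that case, check their age, stress and seed batch, and resow from the stock that worked before attempting another full prep.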